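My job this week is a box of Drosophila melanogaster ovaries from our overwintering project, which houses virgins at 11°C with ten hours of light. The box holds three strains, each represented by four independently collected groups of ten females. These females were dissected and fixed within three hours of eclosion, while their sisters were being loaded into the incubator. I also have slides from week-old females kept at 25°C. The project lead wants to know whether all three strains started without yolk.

My first thought is whether a single sampling time can answer this. It becomes a problem when someone uses one date in the cold to represent a strain's depth of arrest. Under our conditions, about half the females may make yolk in the first week or two, few have it around week three, and about half have it again by weeks six to nine. That window has to be found strain by strain.

But the females in this box were fixed before any cold exposure, and the question concerns that very moment. Nothing that happens later in the incubator can affect them. An ordinary count is right, and I will do it as follows.

1. I will have someone mask the strain labels while keeping the collection groups distinguishable.

2. I will look at the warm-reared slides first. Every female there should have yolk, which checks that I can recognize it in fixed material.

3. I will inspect both ovaries from each female and record a positive if even one chamber has reached stage 8 or later. I will also log the most advanced stage, any degeneration and any specimen too damaged to read.

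4. I will divide positives by readable females for each group and each strain. The usual standard error is sqrt(p(1−p)/n), where p is that fraction and n is the number scored, but it is uninformative at zero. If I find no positives, I will give an approximate 95% upper bound of 3/n, or 7.5% for forty females, assuming they are independent.

5. I will get a second opinion on any positive and check its collection record, because an older female left behind when a bottle was cleared is a likely explanation.

I expect no yolk at this age. If the slides agree, I will report that all three strains started without detectable yolk.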